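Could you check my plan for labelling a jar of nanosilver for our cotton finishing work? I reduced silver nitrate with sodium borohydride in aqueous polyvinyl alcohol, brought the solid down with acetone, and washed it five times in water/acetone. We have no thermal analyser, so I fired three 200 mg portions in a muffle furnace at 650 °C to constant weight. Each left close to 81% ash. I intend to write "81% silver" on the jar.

That label could promise more silver than the jar holds, leaving every fabric underdosed. Spent borohydride becomes sodium borate, which is poorly soluble in acetone-rich liquid and can come down again at each wash. Firing drives off its water but leaves the salt in the crucible. Your three portions would share this error, so their agreement cannot expose it.

1. Write "at most 81% silver" for now.
2. Digest a weighed portion of unfired powder in nitric acid in a fume hood. Boil off the nitrogen oxides, cool, and titrate with standard thiocyanate using an iron(III) indicator.
3. Calculate the silver fraction as molarity × litres of titrant × 107.87 / grams of powder. Put this value on the jar, and divide any required silver mass by it.
4. Compare it with the ash. A match supports ash of pure silver, whereas a lower value warrants testing for boron and sodium.

If you want the salt gone, dialyse the particles against water, dry them, and repeat the titration.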